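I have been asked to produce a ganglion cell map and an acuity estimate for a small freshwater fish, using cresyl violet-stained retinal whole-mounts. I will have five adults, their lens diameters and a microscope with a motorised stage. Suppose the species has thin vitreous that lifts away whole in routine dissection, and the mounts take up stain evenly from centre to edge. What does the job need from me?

My first thought is of fish with thick vitreous, such as the Picasso triggerfish. There it can cling along the central meridian, and mounts with remnants can stain too weakly to count, most likely because of the material left on top. Missed cells lower the density, and losing half at the peak takes about 30% off the acuity.

Here, though, the vitreous comes away whole and the staining is even. I have no remnants or faint areas to lower my counts, so I have no reason to spend fish on comparing dissection methods. The ordinary procedure fits.

1. I will use one standard preparation, fixing overnight in 4% paraformaldehyde, dissecting out the retina and lifting off the vitreous.
2. I will bleach overnight at room temperature in 3% hydrogen peroxide in 0.1 mol/l phosphate-buffered saline.
3. I will mount the retina ganglion side up, dry it overnight in formalin vapour and stain it in 0.1% cresyl violet, giving each slide the usual look before counting.
4. I will count about 200 sites on a regular grid, aiming for a coefficient of error below 0.1, and divide each count by the frame area to map density.
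5. I will resample the peak at half the grid size, so that a narrow maximum is less likely to slip between sites.
6. I will treat displaced amacrine cells alike in every map and say how. A 0.76 correction alone lowers densities by about a quarter, which matters in any comparison.
7. I will estimate focal length as 2.55 times the lens radius. One degree spans about the focal length multiplied by π/180, in millimetres of retina. Multiplying that span by the square root of peak density, in cells per square millimetre, and halving it gives cycles per degree.

I will count all five fish this way and report their maps and acuities as usual.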